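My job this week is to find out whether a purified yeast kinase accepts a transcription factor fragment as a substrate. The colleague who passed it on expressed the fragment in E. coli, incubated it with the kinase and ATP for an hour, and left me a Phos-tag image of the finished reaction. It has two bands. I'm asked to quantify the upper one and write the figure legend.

First I must measure how much fragment is shifted before the kinase acts. Bacteria can phosphorylate proteins that aren't kinases themselves, so that band might predate the reaction. How often is unclear, so I'll test this stock with phosphatase. If the stock has an upper band that fades, I'll dephosphorylate the batch, provided no priming phosphate is needed, and repurify to remove the phosphatase. Then I'll repeat the reaction, calculating upper/(upper + lower) at zero and sixty minutes. Only a rise over the starting value justifies writing "substrate" in the legend.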